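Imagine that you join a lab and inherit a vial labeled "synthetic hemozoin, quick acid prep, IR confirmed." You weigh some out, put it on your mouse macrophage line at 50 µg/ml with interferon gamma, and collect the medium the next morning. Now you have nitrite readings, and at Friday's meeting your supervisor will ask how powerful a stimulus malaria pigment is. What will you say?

Say that you need an electron micrograph first. Infrared tells you which compound you have, but a quick prep often gives tiny, clustered crystallites, and each microgram of those hits harder. Think of three times the interferon-only signal instead of two, at least in one mouse line. You want uniform crystals of 0.8–1.0 µm. Otherwise, start again with slow acid addition and stirring.

Have you exaggerated nature, then? You don't know! Real pigment can beat acid-made material, though that evidence is slim and size went unchecked. Match the heme doses and test your verified crystals against the real thing.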